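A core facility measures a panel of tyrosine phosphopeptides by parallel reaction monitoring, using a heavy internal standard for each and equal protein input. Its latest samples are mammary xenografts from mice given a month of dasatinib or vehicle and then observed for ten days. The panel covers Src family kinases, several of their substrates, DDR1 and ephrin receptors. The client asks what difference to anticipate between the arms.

Each light-to-heavy ratio tracks the amount of a phosphorylated site in tissue. That amount depends on local drug, enzyme activity, protein abundance and cell composition, none of which must reset when plasma clears. A short plasma half-life therefore cannot establish recovery, and suppression after prolonged dasatinib can last one to three weeks, despite regrowth or no shared RNA response.

Dividing by controls cancels the standard, so compute log2(treated ratio / mean vehicle ratio) within each model. Anticipate negative values across the panel. The duration is poorly mapped, so check it with staggered harvests.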